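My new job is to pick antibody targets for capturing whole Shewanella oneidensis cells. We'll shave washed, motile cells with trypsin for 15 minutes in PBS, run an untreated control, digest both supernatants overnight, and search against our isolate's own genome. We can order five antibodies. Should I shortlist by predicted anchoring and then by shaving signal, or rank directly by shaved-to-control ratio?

Missed identifications from a mismatched database would worry most people, but we have the right genome.

A ratio, though, treats the untreated cells as a fair measure of what treated cells shed anyway. If treatment shifts the release or recovery of free material, that material scores highly just because the denominator is empty.

Here it could be secreted protein, which would be useless for capturing cells. Salmonella's soluble FlgM can show up solely with trypsin, even against a fully digested control, and nobody has settled why. I can only suspect the same of Shewanella, but it could cost us several antibodies.

I'll shortlist by anchoring, since a trypsin-only hit doesn't establish surface location. First I'll sort hits into anchored, secreted and cytoplasmic classes. Then I'll check whether known secreted proteins are trypsin-only, and whether they follow ribosomal proteins and elongation factor Tu. I'll record trypsin-only exports as showing protease-dependent recovery, and choose our five from the anchored class.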